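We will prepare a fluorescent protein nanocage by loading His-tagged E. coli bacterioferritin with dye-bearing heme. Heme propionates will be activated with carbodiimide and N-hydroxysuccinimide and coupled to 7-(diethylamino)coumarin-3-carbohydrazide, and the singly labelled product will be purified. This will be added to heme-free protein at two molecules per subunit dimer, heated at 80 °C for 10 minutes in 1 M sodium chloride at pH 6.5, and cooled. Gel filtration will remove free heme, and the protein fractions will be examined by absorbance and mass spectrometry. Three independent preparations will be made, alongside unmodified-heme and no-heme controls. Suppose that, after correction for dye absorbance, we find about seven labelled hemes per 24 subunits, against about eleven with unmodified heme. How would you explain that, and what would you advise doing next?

Suppose seven turns out to be misleading, and we work backwards. Our controls contain no dye, so they cannot test the correction for coumarin, which overlaps the Soret band and may shift on binding. But the dye absorbs only roughly 40% as strongly as heme, so turning eleven into seven would take an error comparable to its entire contribution. That is unlikely.

Could the label instead break the cage? Heme sits between paired subunits, but its propionates face the roomy interior, where a small coumarin should fit. Substantial disassembly would also appear as later peaks on gel filtration, and wouldn't readily explain low occupancy in the intact cages.

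So we most likely have real, partial loading: seven of twelve sites, against nearly full occupancy. Labelling removes a propionate charge and adds hydrophobic bulk, which can hinder insertion and encourage free heme to aggregate in 1 M salt. These data don't separate those causes.

Next we should confirm the cage elution volume and intact conjugate mass, cross-check loading by pyridine hemochrome assay, and try gradual addition of more conjugate or a second loading cycle. Seven labels may suffice, but we should measure brightness first, since heme can quench the attached dye.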